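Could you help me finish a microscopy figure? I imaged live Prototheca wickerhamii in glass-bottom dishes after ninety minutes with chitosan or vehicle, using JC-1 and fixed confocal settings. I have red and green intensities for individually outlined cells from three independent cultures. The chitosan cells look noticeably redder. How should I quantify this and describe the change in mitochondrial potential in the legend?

A legend saying "chitosan hyperpolarizes mitochondria" would claim a direction your images cannot yet support. In P. wickerhamii, JC-1 can also shift redward with CCCP, which is supposed to collapse the potential. This rests on sparse cytometry evidence, so find out what happens under your microscope.

1. Image fresh vehicle and chitosan dishes beside dishes given a range of CCCP doses, with identical loading and acquisition. Include undyed cells for background.
2. Correct both channels, inspect each, and calculate red/green per cell. Summarize by culture and express each condition relative to its vehicle.
3. Let CCCP decide the wording. A clear drop provisionally supports the usual interpretation. A flat or rising response leaves direction undetermined, even if chitosan looks exactly like CCCP.
4. Test parallel dishes with propidium iodide, because a damaged cell membrane could change loading.
5. Name a direction only after a second potential indicator passes an uncoupler test and agrees.

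Should CCCP raise the ratio, write: "Chitosan and CCCP both increased JC-1 red/green fluorescence. Mitochondria may be perturbed, but neither a change in potential nor its direction is established."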